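What does a simulated neural network lose when its learned connection strengths are shuffled? It loses its wiring pattern, but some neurons also lose adequate inhibition, which probably destabilises activity. An untrained network with the right overall balance can perform almost as well as the trained one. A damaging intervention thus need not have done its damage by the intended route.

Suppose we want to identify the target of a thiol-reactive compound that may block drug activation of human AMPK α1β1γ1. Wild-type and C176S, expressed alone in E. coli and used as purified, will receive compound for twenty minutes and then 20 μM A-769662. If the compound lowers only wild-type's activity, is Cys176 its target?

The inference requires an alteration to leave everything else working, yet functions with common supports often fail together. Serine replacement is our shuffle, and phosphorylation is the background condition that it upsets. The mutant could look resistant simply because it has little drug response to lose, falsely implicating Cys176.

Bacterial wild-type is about 60% autophosphorylated on β1-Ser108, which stabilises the drug pocket. C176S has no detectable phosphate there, for reasons still unproven, but retains its capacity for regulation. As with the network, the remedy is a matched comparison. Incubate both proteins with CaMKK2 and MgATP until Thr172 and Ser108 plateau, and confirm equal occupancy. Establish that A-769662 activates each, and only then test whether the mutant resists the compound.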